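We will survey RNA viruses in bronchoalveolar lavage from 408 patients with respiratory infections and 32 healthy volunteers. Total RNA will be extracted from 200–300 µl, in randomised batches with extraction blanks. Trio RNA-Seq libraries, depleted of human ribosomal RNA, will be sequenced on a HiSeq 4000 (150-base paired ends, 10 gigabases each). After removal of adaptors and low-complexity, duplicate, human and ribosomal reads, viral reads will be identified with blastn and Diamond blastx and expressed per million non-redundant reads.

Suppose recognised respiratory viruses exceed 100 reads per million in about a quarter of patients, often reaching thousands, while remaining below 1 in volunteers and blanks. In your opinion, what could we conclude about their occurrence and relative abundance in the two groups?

The first thing I'd weigh is how faithfully your counts track viral RNA. Low-input amplification favours some sequences, duplicate removal compresses high counts, and host RNA changes the denominator. These could plausibly shift values severalfold, but you have a gap exceeding a hundredfold, often a thousandfold, between identically processed groups. Duplicate removal and extra host RNA from inflamed lungs would, if anything, tend to shrink it. Such biases matter for close rankings and comparisons between viruses, but are very unlikely to create this contrast.

I'd also consider contamination or index hopping on the HiSeq 4000. With randomised batches, substantial spillover should reach volunteers and blanks, yet both remain below 1 read per million. It could explain trace hits, but hardly your positives above 100.

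You can conclude that recognised respiratory viral RNA is clearly present in about a quarter of patients, roughly 100 people, at far higher relative abundance than in any volunteer. The same frequency in volunteers would have given about eight positives, against none observed. Report the values as shares of the sequenced reads, since they aren't copies per millilitre. The association with illness is well supported, although it neither proves causation in each positive patient nor excludes viral infection in the others.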